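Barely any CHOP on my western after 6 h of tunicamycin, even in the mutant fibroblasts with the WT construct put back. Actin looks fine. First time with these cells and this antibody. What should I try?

My first suspect is CHOP detection, since the antibody is untested and even the rescued cells are nearly blank. Run a known responder, such as wild-type MEFs or NIH 3T3, beside your rescued cells, treating each for 6 hours with DMSO, tunicamycin at 2 to 5 µg/ml, or thapsigargin at 300 nM.

If everything is blank, work on the blot. CHOP is nuclear, so lyse directly in SDS sample buffer and sonicate. Load about 30 µg on a 12% gel, transfer to 0.2 µm PVDF, and look near 27 kDa. Check species reactivity and try the primary at 1:500 overnight at 4 °C before switching antibodies. Good actin doesn't establish nuclear extraction.

If only thapsigargin works, make fresh tunicamycin in DMSO and try 1, 2.5 and 5 µg/ml for 4, 8 and 16 hours.

If only the known responder works, check that your construct is expressed in most cells and compare with the parental line. Incomplete rescue matters especially if the mutation affects PERK, eIF2α or ATF4, which drive CHOP induction. In that case, compare phospho-eIF2α and ATF4 after treatment, since abundant construct mRNA may yield little protein and any remaining mutant protein may compete with it.

Save a parallel well for RNA. Strong Ddit3 (CHOP) induction by qPCR points back to the western, while Xbp1 splicing confirms that the drug caused ER stress.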